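The striatum, deep in the brain, doesn't grow in proportion to the head. Enlarge a small person's scan to fit a standard template, and it comes out too big. Score dopamine transporter binding from a fixed number of its brightest points, and you sample only the core. The reading is high, and disease may be missed.

Now take healthy African green monkeys. Their colon walls hold as much bacterial material as those of some sick macaques, perhaps because their immune cells keep it there. Their lining is intact, yet by macaque standards they leak. In each case, something you never meant to measure has contributed to the number, and your subjects have different amounts of it.

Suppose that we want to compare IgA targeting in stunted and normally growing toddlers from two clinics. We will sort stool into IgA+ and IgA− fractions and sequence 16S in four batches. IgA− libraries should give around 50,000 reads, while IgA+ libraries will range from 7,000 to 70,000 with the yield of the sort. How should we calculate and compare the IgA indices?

What varies among these children as head size or background staining did? The balance of reads between their fractions. If stunted children tend to have deeper IgA+ libraries, their rare taxa might look more coated, possibly because more rare variants survive denoising. We would call that immunity. But the direction and mechanism aren't established, so we have no geometric correction as the imagers do. As with the monkeys, we must learn the baseline from our own subjects.

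Do rarefy, say to 5,000 reads, but remember that the index can still depend on the depths you started with. Write down log2(IgA+ reads / IgA− reads) beforehand. Test it, along with batch, by PERMANOVA on the index profiles. Then model each taxon on growth group, that ratio, batch, clinic, age and sex. Show the group effect with and without the ratio, and see whether it holds among children whose ratios are alike.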